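Dear Mira,

To test a peptide that unhooks a sodium channel from its anchor, physiologists record currents from sensory neurons. Resting cells show no benefit, but sensitized cells do, probably because they send extra channels to the surface, where anchoring matters.

Likewise, people screening drugs on vessels grown from stem cells can omit growth factors and still get networks. Yet a compound that spares those networks can abolish them when the factors are supplied. In both cases, a response stays hidden until another signal accompanies it.

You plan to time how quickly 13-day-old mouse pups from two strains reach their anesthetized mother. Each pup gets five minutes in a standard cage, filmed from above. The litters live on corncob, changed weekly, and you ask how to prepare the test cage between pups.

Your preparation decides which background signals survive. The mother is your peptide or drug, and the smell of home is the accompanying signal. Strip it away, and both strains could look indifferent to her. Unlike the neurons, though, your pups seem to need reassurance.

On wholly clean bedding, most may freeze despite her scent, probably because the place is unfamiliar. So mix 30 cc of the litter's own soiled bedding with 100 cc of clean corncob, and spread it evenly. Between pups, clean and dry the cage and lay a new portion. Pilot this first, checking that most pups set off and arrive.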